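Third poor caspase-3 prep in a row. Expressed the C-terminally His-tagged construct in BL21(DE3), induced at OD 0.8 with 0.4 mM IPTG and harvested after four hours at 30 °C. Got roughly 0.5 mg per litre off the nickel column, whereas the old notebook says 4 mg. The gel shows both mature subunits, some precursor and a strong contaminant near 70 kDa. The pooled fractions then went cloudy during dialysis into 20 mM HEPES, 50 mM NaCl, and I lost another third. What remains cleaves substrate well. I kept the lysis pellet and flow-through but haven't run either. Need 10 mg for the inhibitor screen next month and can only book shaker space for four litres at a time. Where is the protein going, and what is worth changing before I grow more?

I suspect you're making little soluble protein, then losing more to the dialysis buffer. The 70 kDa band is probably DnaK or another host protein that shows up when nickel resin is underloaded.

Before growing more, run equivalent amounts of pellet, flow-through and eluate, with an anti-His blot to detect precursor and small subunit. A strong pellet signal means aggregation or, if host proteins are abundant there too, poor lysis. Signal in the flow-through calls for rebinding to fresh resin at pH 8 with 10 mM imidazole and no EDTA. Little anywhere means poor expression, likely because active caspase is toxic.

Use fresh transformants with 0.5% glucose in the starter. In 50 mL cultures, compare your current conditions with 0.2 mM IPTG overnight at 18 °C, and judge by lysate activity. If both are poor, sequence the plasmid and try a pLysS strain.

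For the cloudiness, desalt promptly into 20 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol, 0.1% CHAPS and 5 mM DTT, then freeze aliquots. Add 1 mM EDTA to the eluate first, since leached nickel precipitates with DTT.

Four litres will do if you reach 2.5 mg per litre, but recheck that 10 mg target. At 1 nM in 50 µL, 100,000 wells use only about 0.15 mg, so you may already have enough.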